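An MHC class I molecule needs a protein fragment in its groove to sit stably on the cell surface. That is probably why rapidly degrading an abundant protein with a tightly binding fragment can raise the surface total of the MHC variant displaying it. Express the fragment's signal per total, and part of its rise disappears.

My note on this reading is that something chosen as steady background may be carried along by the experiment itself.

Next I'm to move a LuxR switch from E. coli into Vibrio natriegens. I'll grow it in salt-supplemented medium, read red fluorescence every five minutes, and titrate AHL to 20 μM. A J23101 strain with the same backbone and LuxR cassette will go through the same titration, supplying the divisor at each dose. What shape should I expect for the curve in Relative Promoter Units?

I'd be counting on steady background from cells that receive the whole treatment, so the curve would blend two responses. J23101 stands where total MHC stood, although no mechanism connects them. In E. coli, LuxR plus AHL can push J23101 down, mildly at nanomolar doses and to about a fifth of normal at 20 μM. If that carries over, I'd see inflated values that go on rising after the switch has saturated. I don't know that it does in this host.

To find out, I'll test J23101 with and without the LuxR cassette, each with solvent or AHL, and include PlacIQ for comparison. A fall requiring both components, with PlacIQ unchanged, would mean specific repression. Healthy growth wouldn't exclude it. Whatever that diagnostic shows, my reported curve will use one denominator throughout, from J23101 cells with LuxR that never receive AHL.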